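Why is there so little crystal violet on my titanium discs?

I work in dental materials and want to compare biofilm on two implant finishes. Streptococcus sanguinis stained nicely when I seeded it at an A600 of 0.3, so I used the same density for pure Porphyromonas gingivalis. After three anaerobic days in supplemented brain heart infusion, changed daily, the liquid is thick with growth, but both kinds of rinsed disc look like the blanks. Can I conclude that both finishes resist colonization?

Not yet, because your inoculum could be responsible. On plastic coverslips, dense seeding can reduce or even prevent P. gingivalis biofilm, while an A600 of 0.01 establishes well despite daily changes. A density that suits a streptococcus need not suit this species. Your thick broth suggests that growth is fine, so go lower before you consider going higher.

Wash a 48-hour culture once in PBS and resuspend it in pre-reduced medium. Calculate the stock volume as target A600 × final volume ÷ stock A600. With a stock at 0.5, making 10 mL at 0.01 takes 0.2 mL. Keep your three-day schedule and rinse once, gently.

The trend comes from one laboratory's unquantified observation on plastic, and titanium may behave differently. Check it by seeding each finish at 0.003, 0.01, 0.03, 0.1 and 0.3 from three independent cultures. Compare retained stain after subtracting a medium-only disc of the same finish, and include treated plastic at 0.01 as a reference. If you later add P. gingivalis to an established streptococcal film, choose that density separately, since 0.3 can work there.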